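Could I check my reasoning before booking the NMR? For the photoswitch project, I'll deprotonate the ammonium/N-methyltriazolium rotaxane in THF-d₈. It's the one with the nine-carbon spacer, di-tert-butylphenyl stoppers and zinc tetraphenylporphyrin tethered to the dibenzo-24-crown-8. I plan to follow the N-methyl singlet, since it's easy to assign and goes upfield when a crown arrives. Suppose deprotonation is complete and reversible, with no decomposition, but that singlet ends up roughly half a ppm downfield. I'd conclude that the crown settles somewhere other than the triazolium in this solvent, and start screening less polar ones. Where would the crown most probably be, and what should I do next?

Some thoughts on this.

The quantity of interest is the crown's position, but the singlet reports only the difference between the methyl group's magnetic surroundings in two states. The usual upfield move comes largely from the crown's benzo rings, and reading it that way assumes that the methyl starts out unshielded. Here the crown also carries a porphyrin, whose ring current is much stronger and reaches further.

Before deprotonation, the crown sits on the ammonium and leaves the triazolium exposed. A flexible nine-carbon spacer could let that cation fold back against the porphyrin face, a plausible contact in a solvent of modest polarity. The methyl would then start well upfield. When the crown arrives and displaces that contact, the methyl could lose more porphyrin shielding than it gains from the benzo rings. Successful shuttling would give a net downfield shift, with clean reversibility.

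The strongest alternative is that the freed amine binds zinc and holds the crown nearby. However, THF competes for zinc at solvent concentration, and the amine is fairly hindered. A crown that stayed put would also explain a half ppm change at the distant methyl less readily. Altered ion pairing could contribute, but should affect the triazolium ring proton more than the methyl. Nor is THF likely to make the neutral amine or alkyl chain a better station than the cation.

The crown is therefore most probably on the triazolium, although the folding explanation remains an inference. Before screening solvents, stay in THF-d₈ and record a ROESY spectrum of the deprotonated rotaxane, looking for contacts from the crown's ether protons to the triazolium proton and neighboring methylenes. Also compare the protonated rotaxane's methyl shift with that of the free axle bearing the same counterions. An unusually upfield starting value would explain the reversed direction.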